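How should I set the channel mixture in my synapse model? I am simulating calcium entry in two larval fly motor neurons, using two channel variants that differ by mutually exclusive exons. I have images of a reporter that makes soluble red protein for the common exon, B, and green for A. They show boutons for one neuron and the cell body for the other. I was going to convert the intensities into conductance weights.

Those weights could invent a difference between your neurons, because boutons can favor the common exon more than cell bodies do. Evidence is limited to one gene, so check yours by imaging both compartments with the original and a color-swapped reporter. Compare neurons within a compartment, using B:A = sqrt(original red/green × swapped green/red). If B/A moves the same way from soma to bouton with both reporters, the shift follows the exon; reversal implicates color. Soluble fluorophores cannot locate membrane channels, so confirm your weights with isoform-specific tags.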